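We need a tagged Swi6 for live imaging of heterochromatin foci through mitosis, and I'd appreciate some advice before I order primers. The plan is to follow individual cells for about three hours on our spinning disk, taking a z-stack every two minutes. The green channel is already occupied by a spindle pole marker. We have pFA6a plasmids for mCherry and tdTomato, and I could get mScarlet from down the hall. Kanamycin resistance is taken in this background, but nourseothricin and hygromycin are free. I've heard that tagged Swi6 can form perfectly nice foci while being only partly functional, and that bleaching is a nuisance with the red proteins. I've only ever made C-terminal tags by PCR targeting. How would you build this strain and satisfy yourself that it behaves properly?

I'd put mScarlet, ideally mScarlet-I, on the N terminus at the endogenous locus, keeping the swi6 promoter and adding a short flexible linker. The C-terminal chromoshadow domain handles dimerisation and partner binding, so your usual tagging route is the riskier one. mCherry is a dimmer but well-tried fallback, while tdTomato adds considerable bulk.

Assemble the tag with roughly 500 bp homology arms and insert it by Cas9 editing, making sure the donor destroys the guide site. Alternatively, insert ura4+ and replace it using 5-FOA, if your strain is ura4 deficient. Avoid the standard nmt1 tagging cassettes, because Swi6 dosage matters. A native-promoter copy integrated elsewhere with natMX also works, but test it in swi6Δ, since untagged protein can mask defects.

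Sequence two independent clones and check protein size and level by western. Compare them with untagged and swi6Δ strains for silencing of a centromeric reporter, or dg/dh transcripts, and for growth on 10 to 15 µg/ml thiabendazole. Look for lagging chromosomes too.

For imaging, start with low 561 nm power, 100 ms exposures and about nine planes at 0.5 µm. Run a full three-hour pilot and compare division timing with a rarely imaged field. Much of Swi6 disperses during mitosis, so don't mistake that dimming for bleaching.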